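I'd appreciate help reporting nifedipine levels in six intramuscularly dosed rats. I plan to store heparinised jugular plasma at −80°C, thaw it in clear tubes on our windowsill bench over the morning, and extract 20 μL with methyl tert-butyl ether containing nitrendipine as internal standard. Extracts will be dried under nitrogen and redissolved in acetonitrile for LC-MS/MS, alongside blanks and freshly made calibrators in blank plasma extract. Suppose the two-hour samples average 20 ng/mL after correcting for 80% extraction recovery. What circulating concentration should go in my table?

Let's walk a sample through and ask what each step does to nifedipine. Heparin and storage at −80°C in the dark should do little. Then we thaw it in a clear tube on a windowsill, which supplies light as well as warmth. Nifedipine is an ortho-nitrophenyl dihydropyridine, and daylight converts it efficiently to its nitrosophenylpyridine product. Window glass and clear plastic both pass the near-UV and blue light responsible. The product is 18 mass units lighter, so the nifedipine transition will miss it.

How much could we lose? In dilute solution, daylight half-lives are roughly minutes to tens of minutes. Plasma offers some shielding, but a small tube left for a morning could easily lose most of its drug, with the amount depending on weather and position. Ether, nitrogen and acetonitrile are comparatively harmless, although clear extracts remain vulnerable to light during drying and while awaiting injection.

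Would anything correct for this? Nitrendipine arrives with the ether, after the damage, and its meta-nitro arrangement makes it much less photosensitive anyway. Our fresh calibrators never spend the morning in the window. The 80% recovery correction covers extraction alone, so everything could look sound while we accurately measure only what survived.

We should not enter 20 ng/mL as the circulating concentration. The true value is probably substantially higher, possibly severalfold or more, and we cannot recover it with a correction factor. We should collect, thaw and extract under yellow or red light in amber or foil-wrapped tubes, thaw briefly, and carry spiked plasma QCs through the same handling. If the samples have already been exposed, we need protected spare aliquots or new samples. Until then, the table should say that the concentration was not reliably determined because of light exposure.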